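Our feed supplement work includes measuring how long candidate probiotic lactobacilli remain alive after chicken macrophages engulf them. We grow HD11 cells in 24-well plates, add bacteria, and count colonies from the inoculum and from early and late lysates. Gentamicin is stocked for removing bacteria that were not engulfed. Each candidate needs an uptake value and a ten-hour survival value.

The usual first instinct is to leave a trace of gentamicin in the wells all day. Avoid this, because macrophages ingest the drug along with their medium. Even a mild dose can then reduce internal counts, making susceptible candidates look easily digested. Steps 3 and 4 matter most.

1. Run a killing time course for every candidate in cell culture medium. Select the lowest concentration that kills them all in one to two hours, so that exposure is sufficient but limited.
2. Allow one hour of uptake at about one bacterium per cell. Wash three times to remove loose bacteria, then give the selected concentration for two hours.
3. Wash three times with 1 ml of warm, drug-free medium, because residual gentamicin would prolong exposure. Lyse and plate the baseline wells now.
4. Feed the remaining wells 500 µl of warm complete medium containing no antibiotics. Check the bottle, since routine medium often contains penicillin and streptomycin, itself an aminoglycoside.
5. Spread supernatant on agar after washing, at intervals and immediately before harvest. This verifies that outside bacteria remain scarce compared with the lysate total for each well. An organism doubling every half hour could multiply about 16,000-fold in seven hours.
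6. Examine the monolayer at around ten hours, since detached cells take their bacteria with them. Wash, lyse and count.
7. Record percentage uptake as 100 × baseline count / inoculum count and survival as final count / baseline count. This separates engulfment from subsequent fate.

Should a pilot reveal appreciable outside growth, improve the kill and washing, renew the medium periodically, or harvest earlier. Continuous antibiotic is a last resort, used at its lowest effective level beside drug-free wells. There is no established harmless dose or numerical correction, and the effect's size is uncertain for organisms that remain in phagosomes. Use the paired wells to measure it, and doubt any drug-dependent ranking that mirrors gentamicin susceptibility.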